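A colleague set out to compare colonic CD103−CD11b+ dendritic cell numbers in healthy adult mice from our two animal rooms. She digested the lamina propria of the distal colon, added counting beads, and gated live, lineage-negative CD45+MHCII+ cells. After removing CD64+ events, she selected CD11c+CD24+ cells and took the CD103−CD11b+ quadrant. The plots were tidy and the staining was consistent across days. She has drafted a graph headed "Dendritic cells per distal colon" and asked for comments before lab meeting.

The handling is sound, but the heading claims more than the panel shows. In the colon, around 30% of that quadrant is CD14+. Some of those cells are dendritic cells (DCs), and the others are macrophages without CD64, F4/80, CD88 or CX3CR1. Her totals include both, so a difference between rooms could reflect either. Excluding CD14+ cells would only replace an overcount with an undercount.

For the meeting, she should relabel the graph "CD64−CD103−CD11b+ mononuclear phagocytes" and say that it probably overstates recovered DCs. She should then stain new mice as follows.

1. Take identical segments from every animal, since both CD14+ subsets are plentiful distally and the macrophages are also prominent proximally.
2. Add CD14 and CD26, each in its own channel. This is the essential change. CD88 also helps, as it marks conventional macrophages and transitioning monocytes more brightly than CD64.
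3. Starting with live, lineage-negative CD45+MHCII+ cells, discard those positive for Ly6C, CD64 or CD88.
4. Gate CD11c+CD24+ and then CD103−CD11b+ cells.
5. Plot CD14 versus CD26. Place the boundaries with staining controls, taking CD103+ DCs as CD14−CD26+ and conventional macrophages as CD14+CD26−.
6. Score CD14−CD26+ events as conventional DCs, CD14+CD26+ events as colon-specific DCs, and CD14+CD26− events as atypical macrophages.
7. For each mouse, calculate recovered DCs = parent gate count × combined fraction in the two CD26+ gates. A flat 30% deduction would remove real DCs and ignore variation between animals.

The scheme rests on one laboratory's steady-state mice, and the lineages remain provisional, so a confirmatory sort is worthwhile. The DCs should look dendritic, phagocytose weakly and elicit IL-17 from naive OT-II cells supplied with peptide and TGFβ. The macrophages should be vacuolated and take up apoptotic cells readily. IRF4 or CCR2 knockouts would settle nothing, because both CD14+ subsets depend on both genes.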